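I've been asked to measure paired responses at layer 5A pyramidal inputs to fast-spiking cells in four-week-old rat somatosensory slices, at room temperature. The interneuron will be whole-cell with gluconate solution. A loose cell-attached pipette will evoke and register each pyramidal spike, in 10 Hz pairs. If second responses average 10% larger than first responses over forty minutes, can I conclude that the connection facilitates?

Missed spikes could distort the ratio, but I'll see every spike and know which sweeps count.

I do have a probe on the cell whose output I'm calling native, and probes can disturb what they report. Fluorescent markers for the lipid PI3P, for instance, bind up enough of it to disperse a cell's recycling compartment. At my synapse, whole-cell dialysis of the pyramidal cell apparently raises release even without chelator, nearly doubling responses within half an hour and hiding facilitation.

That requires an opening between pipette and presynaptic cytoplasm, and a loose cell-attached pipette leaves the membrane intact. My interneuron will be dialysed, but this drift follows the pyramidal cell: replacing that partner restarts it, while replacing the interneuron doesn't.

I'll pool the forty minutes as usual and divide the mean second response by the mean first. A ratio consistently near 1.1 across pairs would show mild facilitation under these conditions.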